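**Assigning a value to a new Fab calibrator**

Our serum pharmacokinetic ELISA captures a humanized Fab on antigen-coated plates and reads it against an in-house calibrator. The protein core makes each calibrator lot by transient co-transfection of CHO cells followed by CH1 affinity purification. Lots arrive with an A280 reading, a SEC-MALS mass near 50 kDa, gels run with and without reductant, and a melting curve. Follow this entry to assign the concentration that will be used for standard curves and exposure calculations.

1. **Hold the lot as "Fab, Fd homodimer or mixture."** Some humanized Fd chains avoid BiP retention and are secreted as stable, disulfide-linked homodimers, even from cells given light-chain plasmid. They pass every check on the core's sheet and add to A280, but are not expected to bind antigen. A calibrator that is half homodimer would make serum results about twice too high.

2. **Obtain a non-reduced intact LC-MS spectrum before assigning any value.** Compare it with the theoretical Fd–light, Fd–Fd and light–light masses, less 2 Da per disulfide and adjusted for modifications. This step matters most because it identifies which chains are joined. A mixture would still give an ELISA signal and show both chains on reduction.

3. **For each new sequence, order a heavy-chain-only culture.** Have it purified exactly like the lot. A substantial yield of clean dimer warns that the sequence is prone to the problem and gives us a comparison standard. Never use that yield as a correction factor, since it comes from a different culture.

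4. **Quantify any homodimer in the lot itself.** Resolve the reduced chains and calibrate their signals, because raw peak areas are not molar amounts. With R as moles of Fd per mole of light chain, the dimer fraction is (R−1)/(R+1). This holds only when the lot consists of Fab and Fd dimer.

5. **Replace or clean up affected lots.** Ask for extra light-chain plasmid, initially fivefold, to favor correct pairing. That ratio may not suit every sequence. A light-chain affinity column should let homodimer flow through, although this remedy is unproven.

6. **Repeat intact mass and antigen binding after any change.** The routine sheet can look the same whether or not the remedy worked.

7. **Assign the concentration from A280 once pairing is confirmed.** File the spectrum with the value so that later exposure calculations can be traced to verified Fab.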